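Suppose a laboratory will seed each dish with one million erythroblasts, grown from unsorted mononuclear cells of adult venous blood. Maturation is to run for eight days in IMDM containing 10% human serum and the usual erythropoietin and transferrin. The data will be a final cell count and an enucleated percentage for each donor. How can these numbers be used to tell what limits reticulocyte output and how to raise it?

Start with N erythroblasts. By harvest, growth and death multiply their number by g, and a fraction f are enucleated. Yield is therefore Y = N × g × f, with extruded nuclei excluded from counts.

Both g and f depend on the cells, the supplements and the basal medium. If every dish contains IMDM, the base's contribution is invisible, however many donors or supplements are tried. Yet it is large, even with 10% serum. On day 8, f is about a quarter in IMDM and over half in human plasma-like medium (HPLM), where g is also higher.

To isolate that contribution, split one batch between the bases at equal density. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, refreshing on days 3 and 6. N cancels, leaving:

Yield ratio = (g in HPLM / g in IMDM) × (f in HPLM / f in IMDM).

This ratio applies only to the day measured, and whether IMDM later catches up is unsettled. If both yields are poor, examine cells and supplements. If the day 8 ratio exceeds one and holds for other donors, mature in HPLM.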